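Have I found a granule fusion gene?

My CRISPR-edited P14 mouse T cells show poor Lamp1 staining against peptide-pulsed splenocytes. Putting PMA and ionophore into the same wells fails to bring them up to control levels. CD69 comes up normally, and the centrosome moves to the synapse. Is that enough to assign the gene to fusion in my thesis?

Not yet, because cells that cannot grip or pull through integrins can look exactly like yours. The drugs replace TCR signalling, but strong degranulation still requires target adhesion.

Run drugs without targets, then subtract that Lamp1 value from your drugs-plus-targets value. If only the difference is reduced, test conjugate frequency, ICAM-1 binding and pulling before claiming fusion. A lower drugs-only response would support a secretory fault, provided controls clearly exceed background. Results elsewhere are mixed, so check integrin dependence in your own control cells with an LFA-1-blocking antibody.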